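A test that seldom errs can still produce mostly false discoveries when nearly everything tested is ordinary.

Viral RNA sequenced from blood prepared for feeding mosquitoes can show surplus rare G-to-U changes, probably from oxidation. Each passes the quality filters and counts as a variant, so the starting population looks more diverse than it is.

Wildlife surveyors occasionally judge old droppings fresh, or place a distant call inside their plot. Over many visits to empty plots, these slips create residents that never existed. In both cases, errors are counted as finds.

Exercise.

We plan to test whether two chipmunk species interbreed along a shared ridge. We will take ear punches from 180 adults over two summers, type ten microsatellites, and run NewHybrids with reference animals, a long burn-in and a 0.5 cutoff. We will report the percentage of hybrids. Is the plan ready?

Solution. Many individuals face a fallible test for something rare, so mistakes could outnumber discoveries. Pure chipmunks correspond to the unchanged bases and empty plots. The misleading signal is shared allele length, probably from recurrent mutation. Fully isolated species could thus appear to interbreed.

The plan needs controls. With so few loci, NewHybrids can call roughly a tenth of pure animals hybrids, here about 18. Simulate parentals and hybrids from pure references collected near and far from the ridge, and analyse them with identical settings. Multiply the fraction of parentals miscalled by 180, and require a count beyond that figure's uncertainty. Check that the same animals are flagged by Structure at K = 2 and in reruns on subsets. Report them as putative until thousands of SNPs confirm mixed ancestry.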